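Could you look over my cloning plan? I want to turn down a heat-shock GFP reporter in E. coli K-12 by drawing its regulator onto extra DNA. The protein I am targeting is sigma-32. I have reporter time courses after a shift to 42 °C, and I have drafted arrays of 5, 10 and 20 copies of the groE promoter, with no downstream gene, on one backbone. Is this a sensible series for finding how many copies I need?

Keep the promoters intact and build the series you drafted. Trimming a decoy down to bare operators matters for a repressor such as TetR, which is sequestered more effectively when its sites are outside promoters. Your target is a sigma factor. As part of RNA polymerase holoenzyme, it recognizes the promoter itself, so removing those elements would remove the binding site.

Put a terminator after each array and use a recA-deficient host. Run the same temperature shift on all three constructs and on the empty backbone, which can affect fluorescence and growth by itself. Record growth too, since the cell needs sigma-32 for its own heat response.

Calculate sites per cell as promoter repeats multiplied by plasmid copy number. Plot GFP per unit of cell density against that number at a fixed time after the shift, and take the shortest array that gives the reduction you need. Finally, digest plasmid recovered after passaging to confirm that the repeats have survived.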